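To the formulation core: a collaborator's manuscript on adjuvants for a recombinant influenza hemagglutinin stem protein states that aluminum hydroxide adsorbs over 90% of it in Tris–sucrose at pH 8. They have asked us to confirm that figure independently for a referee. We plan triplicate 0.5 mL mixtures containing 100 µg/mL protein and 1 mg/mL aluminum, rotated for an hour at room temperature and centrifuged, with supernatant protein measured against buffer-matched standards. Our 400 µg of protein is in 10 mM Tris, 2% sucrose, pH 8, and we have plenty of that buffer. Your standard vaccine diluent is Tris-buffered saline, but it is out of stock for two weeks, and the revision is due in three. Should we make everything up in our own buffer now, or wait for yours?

The claim concerns adsorption in Tris and sucrose at pH 8, and the buffer on hand matches those conditions. Tris-buffered saline would add salt, which can screen the electrostatic attraction between protein and aluminum hydroxide. A different result in saline would therefore neither confirm nor refute the manuscript's figure. The available buffer also contains no phosphate to compete for the adjuvant surface, and Tris buffers well near pH 8.

The measurement records protein disappearing from the supernatant, so precipitation or sticking to the tube would look like adsorption. However, the protein is already held in this buffer, and an hour at room temperature is mild treatment. Tube walls are unlikely to take up much of the 50 µg in each mixture, let alone mimic 90% binding. In the other direction, unpelleted adjuvant could scatter light or carry bound protein into the sample, but aluminum hydroxide normally sediments readily. Tris and sucrose can affect protein assays, which the buffer-matched standards already address.

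Confirming the claim means showing that less than 10 µg/mL remains, which is within the range of ordinary low-concentration protein assays. Material is not limiting either, since the triplicates use 150 µg and leave 250 µg for standards and a repeat. Waiting would consume two of the three weeks to obtain a less relevant diluent.

With high confidence, the right course is to make everything up now in the existing Tris and sucrose buffer and run the experiment as planned.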